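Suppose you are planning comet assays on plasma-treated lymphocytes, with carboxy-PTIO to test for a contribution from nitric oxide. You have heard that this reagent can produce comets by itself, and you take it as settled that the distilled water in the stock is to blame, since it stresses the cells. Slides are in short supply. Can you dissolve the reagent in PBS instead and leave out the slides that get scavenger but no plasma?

A result from that shortcut could blame plasma for the reagent's damage and wrongly dismiss nitric oxide. Although carboxy-PTIO protects plasmid, applying it to embedded human lymphocytes from a 1 mM distilled-water stock (30 minutes, 37 °C) gives about 60% comet damage, exposed or not. Water stress is only one possible explanation. The damage might instead need cellular processes that would continue in PBS.

1. Prepare unexposed buffer, vehicle, scavenger and positive-control slides, matching your cells, dose, embedding and incubation. You need your own check because labs' results differ, with no added damage, or less damage, in some other cells and assays.
2. Compare raw scores, because subtracting a high baseline can mimic complete protection.
3. Fix the vehicle if it exceeds buffer, since it is then harming the cells.
4. If scavenger exceeds vehicle, first try less reagent or a shorter incubation. Recheck the unexposed slides and plasmid protection, since the new condition may be harmful or ineffective.
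5. Interpret protection only when the scavenger-only slide is clean. If it is high or omitted, record nitric oxide's role in cells as undetermined.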